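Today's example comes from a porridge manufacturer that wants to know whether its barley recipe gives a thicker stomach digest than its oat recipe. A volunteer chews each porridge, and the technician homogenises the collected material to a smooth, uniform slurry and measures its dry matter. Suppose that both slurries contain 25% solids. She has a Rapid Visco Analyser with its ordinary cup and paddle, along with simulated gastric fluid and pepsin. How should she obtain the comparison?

Start by asking what actually enters the cup. When it is an intact chewed bolus, you have a cohesive lump sitting in thin liquid, and the paddle can tow it around without dispersing it. That is when you fit three thin baffles to the wall, to give the lump something to break against. But our technician has homogenised her samples. There is no lump left to tow, so she should use the ordinary smooth cup and standard paddle, which also preserves the calibrated geometry.

Let us go through her procedure. First, when collecting material, she discards the volunteer's first three mouthfuls so that chewing and salivation have settled. She homogenises both recipes in the same way, because that treatment can itself affect thickness.

Second, she matches the solids. A digest of about 25 ml at 12.5% needs roughly 3.1 g of dry matter. Divide 3.1 by her dry matter fraction, 0.25, and you get 12.4 g of slurry. It is already at 25% solids, so it needs no extra water.

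Third, she dilutes it one to one with gastric fluid, including the pepsin and enough acid to bring the mixture to pH 3.

Fourth, she stirs at 120 rpm and 37 °C for 120 minutes, recording each second from the outset. She runs each recipe three times, in random order.

Finally, she reads the curves in the usual way. They may climb as components hydrate and dissolve. She compares the final apparent viscosities and asks whether the difference between recipes is large relative to the scatter among replicates.

Notice what she can claim. She will know whether barley gives the thicker homogenised digest under these conditions. She will not know how fast a swallowed mouthful disintegrates, because the homogeniser did that work, and viscosity alone will not tell her how quickly glucose is released.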